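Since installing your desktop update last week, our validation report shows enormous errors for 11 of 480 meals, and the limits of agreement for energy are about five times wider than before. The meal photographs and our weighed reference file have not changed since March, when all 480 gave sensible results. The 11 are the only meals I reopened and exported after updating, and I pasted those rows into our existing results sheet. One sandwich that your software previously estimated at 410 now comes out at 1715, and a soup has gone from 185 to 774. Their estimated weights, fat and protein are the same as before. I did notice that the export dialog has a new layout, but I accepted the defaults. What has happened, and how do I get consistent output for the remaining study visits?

Those 11 meals were exported in kilojoules, while the rest are in kilocalories. One kcal is 4.184 kJ, which matches both your examples, so the new dialog has almost certainly defaulted to kJ.

Save a copy of your sheet, then divide those 11 energy values by 4.184, or export them again in kcal. Your limits of agreement should return to their March values.

For the remaining visits, look for the energy unit in the export dialog and confirm kcal each time. If it is not offered, convert in a separate column. Stay on one version, record it with each export, and check column headers before pasting. After any unavoidable update, export that sandwich again and confirm it reads 410.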